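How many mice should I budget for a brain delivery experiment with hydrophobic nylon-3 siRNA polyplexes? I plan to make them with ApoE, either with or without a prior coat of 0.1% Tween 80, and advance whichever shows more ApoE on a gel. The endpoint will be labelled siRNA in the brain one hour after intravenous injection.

Settle the formulation before counting mice. Your gel will favor the Tween (polysorbate 80) version, which serum-free glioma cells take up no better than naked siRNA. Whether that block persists in serum is unknown. Add ApoE without Tween, then compare trypan-quenched uptake and scrambled-controlled knockdown with uncoated polyplexes.

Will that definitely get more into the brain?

No. Direct coating raises nylon-3 uptake by roughly 70% in serum-free culture, but it does not improve mouse brain delivery at your one-hour endpoint. Fund the cell comparison first, and don't budget animals on the expectation of an ApoE benefit.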